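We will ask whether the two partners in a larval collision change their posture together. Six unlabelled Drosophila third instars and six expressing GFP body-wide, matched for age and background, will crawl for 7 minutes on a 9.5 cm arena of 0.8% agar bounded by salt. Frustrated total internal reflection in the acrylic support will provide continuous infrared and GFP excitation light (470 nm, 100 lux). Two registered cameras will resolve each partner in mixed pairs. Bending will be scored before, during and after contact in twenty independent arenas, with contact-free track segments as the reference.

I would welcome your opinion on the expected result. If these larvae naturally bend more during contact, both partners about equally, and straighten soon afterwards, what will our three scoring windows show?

If this experiment gave a wrong answer while the contact-free tracks looked normal, I would first suspect the separation of the two bodies, because that step is only needed during contact. The infrared camera sees a merged outline, and the unlabelled partner is what remains once the GFP animal is identified. Poor registration or overlap could trim that remainder and create a false bend. But third instars on open agar mostly meet in one plane, and they are roughly 4 mm long. An error would have to displace a good part of the midline to mimic a head sweep, whereas registered cameras and body-wide GFP should leave only small edge errors. I would inspect some contact outlines, but I expect no more than modest extra noise in the unlabelled partner.

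I also wonder about the blue light, since larvae detect 470 nm and avoid it. To hide the response, it would have to keep them bending so much that a collision could add little. To create one, it would have to change appreciably at contact. Here the light is modest, continuous and supplied across the arena, while turning is driven most strongly by changes in intensity. Both genotypes should largely adapt, and any remaining increase in turning also appears in the contact-free reference. A neighbour's green fluorescence is far too faint beside the excitation light to be a likely cue.

I therefore expect the three windows to recover the behaviour you describe. Bending will be near the contact-free level before contact, rise by a similar amount in both partners during contact, and return towards the reference afterwards, with some residual bend in the earliest frames. That would show that partners in mixed pairs change posture over the same period, although each could simply be responding to the same touch.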